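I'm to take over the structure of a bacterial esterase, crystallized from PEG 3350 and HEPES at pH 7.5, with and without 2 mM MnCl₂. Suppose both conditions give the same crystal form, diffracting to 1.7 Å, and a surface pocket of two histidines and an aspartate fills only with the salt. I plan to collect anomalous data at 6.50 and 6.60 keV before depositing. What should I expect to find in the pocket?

Packing would be the usual worry, but with one crystal form it is an unlikely explanation for the difference.

What bothers me more is that I'd be naming an occupant after the ingredient that makes it appear, then testing for that ingredient alone. A binding site samples everything in solution. Something scarce that binds tightly can probably compete with something abundant that binds weakly, and a test aimed at the abundant one will be positive even if it holds only a share.

My weak binder is manganese. Zinc generally grips histidines and carboxylates harder, and could arrive with reagents, tubes or the protein. So I expect a jump at the Mn edge, but how much would that tell me? Manganese's f″ goes from 0.5 to 3.9 electrons while zinc's stays near 1.0. An equal mixture would go from 0.75 to 2.45. I'd see the signal triple, feel satisfied, and deposit a model with twice the true manganese.

A pocket that needs MnCl₂ can still be mixed, even mostly zinc, and I can't predict the proportions. I'll start with emission spectra at about 12 keV on both kinds of crystal. Then, on one occupied crystal at low dose, I'll collect my planned pair plus 9.60 and 9.70 keV for zinc, and bracket the edge of any other metal in the spectra. I'll calculate maps with common phases and resolution, and scale the site peaks to well-ordered sulfurs. If both the Mn and Zn edges show jumps, I'll deposit a mixed site. It goes in as manganese alone only if good data show no jump for the competitors.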